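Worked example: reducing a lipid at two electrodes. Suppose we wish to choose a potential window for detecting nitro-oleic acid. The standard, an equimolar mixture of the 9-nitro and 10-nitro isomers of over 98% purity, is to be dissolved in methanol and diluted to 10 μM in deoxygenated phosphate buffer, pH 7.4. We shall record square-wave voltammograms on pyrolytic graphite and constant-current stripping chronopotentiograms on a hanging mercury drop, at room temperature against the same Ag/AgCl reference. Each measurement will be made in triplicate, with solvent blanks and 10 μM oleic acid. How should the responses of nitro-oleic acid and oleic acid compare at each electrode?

I picture a nitro-oleic acid molecule leaving methanol for buffer. Its carboxyl group largely ionizes, and its long chain favours any available surface. At the electrode it adsorbs, and as the potential becomes negative, its conjugated nitro group accepts electrons and protons. Oleic acid can adsorb too, but its isolated double bond and carboxylate offer no comparable reduction in the accessible range.

Is the molecule still intact when measured? Nitroalkenes are electrophilic and slowly decay in water, and lipids can be lost to vessel walls. However, this buffer contains no thiols or protein, the concentration is low, and the measurement takes minutes. Nearly all the compound would have to disappear to erase the contrast. With fresh dilutions into already deoxygenated buffer, I expect at most some loss of peak height.

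I also consider whether the two isomers could give a misleading blend. Each carries the same nitroalkene between long alkyl chains, with the nitro group moved by just one carbon and far from the carboxylate. They would need to differ by roughly a tenth of a volt to alter the choice of window, and I expect much less. Slight broadening is plausible, but a shared peak should represent both well.

I therefore expect nitro-oleic acid to give a clear, irreversible cathodic peak by square-wave voltammetry on graphite and a clear reduction peak in the chronopotentiometric dt/dE trace on mercury. Oleic acid should give no corresponding peak at either electrode, although adsorption may change the capacitive background, particularly on mercury. As a rough estimate, the reduction should lie between −0.5 and −0.9 V against Ag/AgCl, probably at a less negative potential on mercury. I would first scan from about −0.1 to −1.2 V, keeping any accumulation potential positive of the reduction onset, then narrow the window separately for each electrode.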